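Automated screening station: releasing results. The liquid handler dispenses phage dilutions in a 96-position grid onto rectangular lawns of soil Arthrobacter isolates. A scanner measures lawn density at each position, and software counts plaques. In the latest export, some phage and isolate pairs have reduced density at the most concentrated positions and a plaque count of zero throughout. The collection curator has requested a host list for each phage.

1. Inspect the images for those pairs, since software can overlook tiny plaques. If there are none, set the status to "unresolved". Both non-productive damage and replication without plaques can thin a lawn, so no density threshold can assign host status.
2. Give each unresolved pair duplicate deep wells of exponential culture at about 0.1 phage per cell, and measure starting titres. A small input makes new phage detectable.
3. Add phage-only, isolate-only and infected propagation-strain wells. These reveal titre drift, resident phages and assay failure, respectively.
4. Shake for 24 hours at the isolates' growth temperature, filter, and dispense dilutions onto the propagation strain, where the scanner will have plaques to count.
5. Compute log10(final titre / starting titre) and repeat with fresh cultures. Require a consistent rise above titration error and phage-only drift, because small differences may be noise. Rerun marginal pairs.
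6. Add passing pairs to the host list as "amplified in broth without forming plaques", so the curator knows the evidence. Export the rest as "no amplification detected under these conditions".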